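PCR after a vaccine challenge is meant to tell us whether a monkey became infected. Yet tissues collected months later can test negative while T cells remember a protein unique to the challenge virus. Infection probably occurred and was suppressed before anyone looked.

Now take excitable lung cancer cells, silenced for a day and then washed. They can form extra colonies, although continuous silencing gives fewer, probably because they rebound on release. Both endpoints report what remains after a system has had time to adjust.

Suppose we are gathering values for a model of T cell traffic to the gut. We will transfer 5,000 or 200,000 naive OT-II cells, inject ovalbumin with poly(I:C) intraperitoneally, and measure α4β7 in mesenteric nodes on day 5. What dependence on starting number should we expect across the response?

Again, a whole history rests on its last moment, when early differences may have been erased. Our nodes, like the monkey tissues, will show little, and the model would wrongly omit starting number. Don't borrow the cancer cells' reversal, though. Here the groups simply converge, by an unknown mechanism.

You might guess that crowded precursors express less α4β7. In fact, expect a higher positive fraction with 200,000 cells on day 3, and similar fractions on day 5. CXCR5 frequency and relative egress show no detectable dose effect. Collect nodes on both days, add a 50,000-cell group, and fit a separate dose effect for each day.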